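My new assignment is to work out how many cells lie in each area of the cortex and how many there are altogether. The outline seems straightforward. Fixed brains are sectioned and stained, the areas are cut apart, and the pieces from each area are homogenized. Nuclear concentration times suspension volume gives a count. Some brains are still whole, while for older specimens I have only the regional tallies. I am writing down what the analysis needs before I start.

My first need is to know what fraction of the nuclei reaches the homogenizer. Adding the areas presumes that all of them do, yet the total can be some 25-30% under that of intact tissue. Avoiding washes and seeing no leftovers will not rule this out.

For the whole brains, one hemisphere will bypass sectioning and have its cortex counted as a unit. Its partner will go through the full procedure, with the same outer limits and white matter rule. I will homogenize each area in a known volume, say 500 μl with DAPI, and sample from the homogenizer itself. The ratio of intact count to regional sum becomes that animal's multiplier, applied before any averaging. I will compare multipliers between animals, check intact counts against independent ones, and show the raw data. All this supposes that the sides match and that every area and cell type loses the same share.

The older tallies can take roughly 1.4, marked as borrowed, provided they came from something like gelatin-embedded mouse cortex, cut at 200 μm and finely divided. That figure is not widely tested, so I will allow 1.25-1.6 or wider and compare it with my own pairs. Other thicknesses, larger brains or coarser dissections need separate calibration. Whole-tissue homogenates and stereological counts get no such factor.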